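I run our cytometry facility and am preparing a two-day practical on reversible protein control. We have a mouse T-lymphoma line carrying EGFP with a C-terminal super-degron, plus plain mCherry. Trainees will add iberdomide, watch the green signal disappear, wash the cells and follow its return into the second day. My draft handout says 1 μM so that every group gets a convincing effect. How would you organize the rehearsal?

Change the handout to 10 nM before you rehearse. Ordinary mouse cereblon is sufficient at that concentration to remove nearly nine tenths of the reporter in 6 h, and a hundred times more is barely quicker. The real difference appears after washing. Cells given 10 nM regain about 70% of baseline in 3 h and still have it next day. Cells given 0.1–1 μM brighten at 3 h, then dim by 6 h despite another wash. Retained drug might explain this, but that is unproven.

For the rehearsal, bracket 10 nM with 1, 3 and 30 nM. After 6 h, rinse the cells and resuspend them in drug-free medium. Handle a vehicle culture identically and leave another culture in drug. Acquire samples before treatment, at washout, and 3, 6 and 24 h afterwards.

Take geometric means within the mCherry-positive gate, work out (EGFP − background)/mCherry, and express it relative to vehicle. Give the class the lowest concentration with convincing depletion and no sag after the 3 h sample. Tell them to expect incomplete restoration.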